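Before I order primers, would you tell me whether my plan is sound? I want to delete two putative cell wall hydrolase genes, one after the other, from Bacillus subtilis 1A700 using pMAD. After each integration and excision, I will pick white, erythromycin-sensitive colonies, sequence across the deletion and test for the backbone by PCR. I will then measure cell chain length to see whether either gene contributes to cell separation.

Sequencing the junction and checking for vector loss is where most people start, but it leaves a gap. Those tests examine the native site and the backbone. In this naturally competent strain, a pMAD deletion clone can keep the gene elsewhere and pass both. If that copy is expressed, normal chain lengths could lead you to dismiss a real separation enzyme.

The evidence is just a passing observation, and neither the cause nor the frequency is known. You can check your own clones for the price of one more primer pair per gene.

1. Colony-purify the candidates and confirm the deletion at its native site as planned.
2. Confirm by PCR that pMAD is gone.
3. Look for the gene anywhere in the genome, trying PCR with both primers wholly within the deleted stretch first. Keep them out of any coding ends that your design leaves behind, and avoid domains conserved among hydrolases.
4. Run parental DNA, which must give the product, and a no-template reaction, which must not. Amplify an unrelated locus from every candidate, because an empty lane means nothing if the DNA is poor.
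5. If an internal band appears, restreak and repeat with fresh DNA. Its disappearance suggests mixed cells or contamination. Throw out clones that keep it.
6. If they all keep it, sequence the product to check for cross-priming, and then the genome to look for a duplication or signs of selection to retain the gene.
7. Once the double mutant is built, repeat the checks for both genes.

If you already have deep genome sequencing or a controlled Southern blot with an internal probe showing absence in a given clone, you can skip its internal PCR. Otherwise, order the two extra pairs now, and begin microscopy only after the junction, vector and internal tests all pass.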